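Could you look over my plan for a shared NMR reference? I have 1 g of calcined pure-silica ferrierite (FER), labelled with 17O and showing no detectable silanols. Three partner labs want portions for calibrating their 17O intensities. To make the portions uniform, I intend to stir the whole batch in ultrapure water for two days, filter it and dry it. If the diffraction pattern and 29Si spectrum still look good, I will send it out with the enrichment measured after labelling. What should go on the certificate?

Neither routine diffraction nor 29Si NMR measures which oxygen isotope a framework contains, so good results from them cannot support your certificate. Pure-silica FER exchanges framework oxygen with liquid water at room temperature, despite being hydrophobic and even without detectable silanols. It takes up label from enriched water, and in the related case of CHA, ordinary water removes label already there. Exchange runs both ways, so expect your slurry to lower the enrichment, although how far it would fall in FER isn't established.

Here is what I would do.

1. Keep the main batch out of liquid water. First try blending it dry, and use unlabelled FER for any aqueous work that doesn't need the isotope.

2. If a slurry still seems necessary, take a small portion and divide it in two. Give one half the full two days of stirring in ordinary water, with the same filtration, and leave the other half dry.

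3. Dry both halves identically and weigh what goes into each rotor.

4. Record short-flip-angle 17O magic-angle-spinning spectra with the same settings. Divide each integrated intensity by its sample mass. If the slurried half is lower by more than the scatter of repeat measurements, the procedure removes label, and you will know that before risking the gram.

5. Use diffraction and 29Si NMR to look for damage. FER degrades slightly in water, but that is a separate question from its isotope content.

6. Measure the finished, dried material against a standard of known enrichment. Any powder that has been wet has no usable enrichment figure until this is done.

Dry storage isn't proven to hold the label either, so make that last measurement close to shipping. Put the new value and its date on the certificate, along with an instruction to keep the powder away from liquid water.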